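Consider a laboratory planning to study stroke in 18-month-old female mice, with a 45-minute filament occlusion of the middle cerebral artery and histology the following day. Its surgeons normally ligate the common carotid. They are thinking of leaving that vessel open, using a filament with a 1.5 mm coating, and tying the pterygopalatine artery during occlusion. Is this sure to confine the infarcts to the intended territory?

No. The benefit is established in young male Charles River C57BL/6 mice examined a day after a 60-minute occlusion, and outcomes are not uniform across laboratories. In those mice, shutting the carotid can infarct the posterior cerebral artery territory too, making the lesion about twice as large. For old females and a shorter occlusion, both the hazard and the remedy need testing.

The first task is to learn whether the existing operation causes trouble. An observer unaware of each animal's history should examine the hippocampus and thalamus in roughly 20 mice, with early deaths and exclusions accounted for. A clean series justifies keeping that operation under continued monitoring, though it cannot rule out occasional cases.

If posterior infarcts occur, animals should be randomly allocated to the two operations. The new one needs all three elements, because a long coating can cause posterior damage despite an open carotid, and an untied pterygopalatine artery weakens ischemia. The laboratory should change over only if posterior infarcts decline while laser Doppler flow still falls by more than 80%.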